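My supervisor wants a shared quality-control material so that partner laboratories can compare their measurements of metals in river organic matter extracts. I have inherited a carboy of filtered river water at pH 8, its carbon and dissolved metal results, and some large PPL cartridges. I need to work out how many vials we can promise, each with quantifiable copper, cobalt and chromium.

My vial count depends on extraction yield. Loading at river pH sounds gentle, but most ligands would stay charged and escape, leaving hardly any chromium. I will acidify to pH 2 with trace-metal-grade HCl beforehand, because roughly quadrupled carbon capture more than covers the complexes that dissociate. That should give about double the copper, quadruple the cobalt and tens of times the chromium, although copper and nickel would gain nothing in a mid-estuarine batch. I will divide each blank-corrected yield by the amount needed per vial and promise the smallest count.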